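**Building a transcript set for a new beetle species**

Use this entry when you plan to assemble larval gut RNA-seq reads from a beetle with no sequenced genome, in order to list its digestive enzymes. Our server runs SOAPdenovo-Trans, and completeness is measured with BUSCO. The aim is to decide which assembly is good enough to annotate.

1. **Run default Rcorrector and keep the originals.** Correction generally aids completeness but may erase real variants.

2. **Prepare one lightly trimmed copy and one strict copy.** For the strict copy, use Trimmomatic adapter clipping, then SLIDINGWINDOW:4:15 and MINLEN:30, tolerating losses of nearly a quarter. Although light trimming usually helps Trinity and Trans-ABySS slightly, a light Skewer trim cuts BUSCO recovery by about half in SOAPdenovo-Trans 1.03 at k = 25. This is known for 101-base paired Illumina reads from blueberry, so beetles need their own check.

3. **Assemble both copies identically and run BUSCO.** Fixed settings reveal whether the preparation matters, without telling you why.

4. **Choose by genes recovered, because read counts can mislead.** Take the strict copy if it clearly wins. Keep the light one if it ties or wins with good recovery for gut tissue. If both do badly, change the k-mer size or assembler.

5. **Compare with Trinity before annotating.** Include strictly filtered SOAPdenovo-Trans runs at k = 21 and with multiple k-mers, which can be at least as complete. Check contiguity and accuracy, then annotate the best assembly.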